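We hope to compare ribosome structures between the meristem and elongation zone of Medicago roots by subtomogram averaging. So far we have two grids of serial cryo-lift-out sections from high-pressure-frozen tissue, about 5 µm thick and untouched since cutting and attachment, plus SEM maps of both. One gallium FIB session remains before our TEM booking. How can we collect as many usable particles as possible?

Your particle yield depends on how much evenly thin area you produce in that FIB session. Curtains leave thick stripes where ribosomes are harder to pick and align. The key precaution is to shield the section tops before touching the leading faces. Even a delicate polish through naked tops falls short, apparently because it leaves ridges that disrupt the subsequent coating.

Start with approximately 20 seconds of organometallic platinum, directed straight at the tops. With the grid normal to the ion beam, clean each face through this layer at 30 kV and 1 nA. Go back to about 10° and deposit on the faces for approximately 60 seconds. Use 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm, and 0.1 nA to 500 nm. Reach 150–200 nm at 50 pA, with 0.4–0.8° of overtilt.

Other groups have had mixed success, and I cannot promise a particular gain. Test on one section that both layers survive their milling steps. At the TEM, check for solid platinum borders and place your tilt series in well-vitrified, streak-free areas.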